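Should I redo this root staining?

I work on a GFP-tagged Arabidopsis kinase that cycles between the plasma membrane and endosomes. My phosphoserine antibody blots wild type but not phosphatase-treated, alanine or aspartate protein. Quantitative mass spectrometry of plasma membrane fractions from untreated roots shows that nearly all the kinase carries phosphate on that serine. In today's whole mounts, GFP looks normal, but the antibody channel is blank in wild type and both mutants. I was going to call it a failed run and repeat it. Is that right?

A tag shows the whole population of a protein, whereas a phosphosite antibody shows only the molecules modified at its site. The two can disagree when phosphorylation belongs to a short-lived pool leaving the membrane. In that case a blank wild-type membrane is legitimate, and you would trap the internal pool to see any signal.

Your mass spectrometry rules that explanation out. Nearly all the kinase at the untreated membrane is phosphorylated, so the epitope is present right where the GFP is. Your blot also shows that this antibody ignores aspartate, so that line cannot provide a permanent positive. Use the ordinary controls and repeat the run.

1. Keep untreated wild type as the positive, grown as it was for mass spectrometry. Keep both substitution lines as negatives, and include a sample without primary antibody.
2. Fix promptly with fresh fixative, and use phosphatase inhibitors during early handling so that you do not lose the modification.
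3. Check wall digestion and permeabilization by staining parallel roots with an anti-GFP antibody, detected in a channel separate from GFP itself.
4. Confirm that the secondary antibody matches the primary, and try a fresh primary aliquot at a few dilutions.
5. Image all lines with identical settings, and measure membrane intensity and overlap with GFP. If the mutants show signal, check for relatives sharing the epitope, ideally with a knockout lacking them.
6. Accept runs in which wild-type membrane staining follows GFP and clearly exceeds the negatives, using independent runs to set the cutoff. Reject runs in which wild type is blank or the negatives match it.

If anti-GFP works and the phosphoantibody still does not, try another fixation or antigen retrieval. The epitope may be masked, and some antibodies work only on blots. You have no need for brefeldin A here, because the phosphorylated pool is already abundant where you are looking.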